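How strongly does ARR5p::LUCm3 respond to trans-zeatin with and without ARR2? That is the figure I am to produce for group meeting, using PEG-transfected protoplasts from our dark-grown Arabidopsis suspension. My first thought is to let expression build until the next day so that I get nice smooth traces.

On reflection, I need separation from mock more than I need counts. Waiting overnight would buy brightness at the cost of most of the reporter's relative response, and I might wrongly decide that it does nothing without ARR2.

I'll match total DNA, transfect early, and allow 6 hours after washing. Luciferin goes in then, at 200 µM, followed an hour later by 1 µM trans-zeatin or mock. My figure will show the ratio and difference of the post-treatment curve areas from that same-day run.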